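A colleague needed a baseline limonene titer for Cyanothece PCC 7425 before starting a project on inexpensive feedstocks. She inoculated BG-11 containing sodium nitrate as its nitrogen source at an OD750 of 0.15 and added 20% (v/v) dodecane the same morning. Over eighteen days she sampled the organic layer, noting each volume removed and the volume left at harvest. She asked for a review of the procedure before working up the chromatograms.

The procedure is sound, and she can calculate her baseline from this run. Adding dodecane at inoculation is a concern when dilute cultures of this strain depend on urea for nitrogen. Under those conditions the solvent sets growth back and costs more limonene than it captures early, so a wait of about three days helps.

Her cells grew on nitrate, where this amount of dodecane barely affects growth. Covering them from the first morning was a reasonable way to limit evaporation, and nothing calls for a repeat with later addition.

She should multiply the final limonene concentration in the dodecane by the volume of dodecane remaining. To that she should add the limonene taken out in earlier samples, each calculated as concentration times sample volume. Dividing the sum by the aqueous culture volume gives the titer. Something a little under a milligram per liter would be ordinary for this length of run.

The report should state the medium, because solvent tolerance will need checking afresh with any new feedstock.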